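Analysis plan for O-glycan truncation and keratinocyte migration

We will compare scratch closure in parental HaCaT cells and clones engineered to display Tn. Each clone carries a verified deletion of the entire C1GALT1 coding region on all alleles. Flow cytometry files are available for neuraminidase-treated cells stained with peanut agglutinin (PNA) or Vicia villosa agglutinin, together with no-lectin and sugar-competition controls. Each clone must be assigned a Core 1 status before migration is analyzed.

Clones with uniformly high Tn and low PNA staining will be classified as lacking Core 1. Had we targeted the chaperone COSMC, weak PNA binding might have represented continued synthesis supported by its homolog COSMC2. That route requires C1GALT1, which these clones cannot produce, so their faint binding will be treated as background. We will compare median fluorescence in live single cells at matched settings and reclone any culture containing cells as PNA-bright as the parent. Migration will then be compared by genotype, without further chaperone editing.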